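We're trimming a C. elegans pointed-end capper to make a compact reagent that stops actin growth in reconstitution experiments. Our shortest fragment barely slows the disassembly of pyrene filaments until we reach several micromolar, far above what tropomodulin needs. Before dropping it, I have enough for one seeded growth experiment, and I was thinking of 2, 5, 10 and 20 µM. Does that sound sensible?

Start much lower, because all four doses could be saturating. Some cappers stop incoming subunits about a hundred times more potently than they retain existing ones, although that is documented for only one family in vitro.

Run threefold steps from 1 nM to about 20 µM, with tropomodulin alongside. Use seeds with blocked barbed ends and 2 µM pyrene-labeled actin, divide initial slopes by the uninhibited slope, and locate half-maximal inhibition. Go lower if you haven't bracketed it. Judge the fragment on that value, since poor protection against disassembly leaves its potency against growth unknown.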